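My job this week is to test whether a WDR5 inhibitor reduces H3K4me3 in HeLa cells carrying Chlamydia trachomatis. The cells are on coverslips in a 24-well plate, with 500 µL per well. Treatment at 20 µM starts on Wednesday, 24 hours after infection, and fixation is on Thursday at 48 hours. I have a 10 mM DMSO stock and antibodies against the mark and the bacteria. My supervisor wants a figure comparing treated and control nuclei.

Wednesday's addition is the step to get right. If I aspirate and refeed, I apply a second treatment, because new medium at that stage blunts Thursday's hypermethylation. It may restore iron and α-ketoglutarate to the demethylases, although that is unproven. Inhibitor versus DMSO would still be legitimate, but there would be less to inhibit, and neither group would tell me so.

First, I will lay out four conditions: inhibitor, DMSO, untouched, and medium change only. With three infected and three mock coverslips each, the plate is full. The untouched infected coverslips are essential, since only they show the full response.

Second, I will dose into the medium already there. The addition equals well volume × final concentration / (stock concentration − final concentration), so 500 × 20 / 9,980 gives 1.0 µL. I will transfer roughly 100 µL from the well to a tube, add the stock, mix, return it to the same well and rock. Controls get 1.0 µL of DMSO by that route. Should replacement prove unavoidable, I will refeed both groups and still leave the untouched set alone. Seeding density, volume and feeding times stay fixed between repeats.

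Third, I will segment nuclei after masking inclusions, which DAPI also labels. An average could hide a responding subset, so the figure will show individual intensities and the percentage exceeding twice the mean of identically handled mock nuclei.

Fourth, I will read the results in order. Untouched infected cells must be hypermethylated. Comparing them with the medium-change group measures the refeeding loss, which I expect to be partial. Comparing them with DMSO tests my assumption that the small addition is harmless. Inhibitor against DMSO then answers the question.

Finally, I will quantify the bacterial stain. Methylation follows bacterial load, so dimmer nuclei beside smaller inclusions would not establish a direct effect on chromatin.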